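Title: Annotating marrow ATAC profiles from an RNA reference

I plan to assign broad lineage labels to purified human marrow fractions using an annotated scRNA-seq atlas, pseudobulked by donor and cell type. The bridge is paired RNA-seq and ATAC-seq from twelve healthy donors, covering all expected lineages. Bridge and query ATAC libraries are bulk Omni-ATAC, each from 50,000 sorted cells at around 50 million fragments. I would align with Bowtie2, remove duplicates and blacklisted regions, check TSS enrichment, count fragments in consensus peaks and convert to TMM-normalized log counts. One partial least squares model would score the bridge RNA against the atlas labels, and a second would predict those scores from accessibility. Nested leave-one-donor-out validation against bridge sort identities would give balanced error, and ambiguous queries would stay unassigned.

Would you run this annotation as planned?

A wrong lineage label could survive good validation if the error arose somewhere the held-out donors never tested. The first candidate is the transfer from single-cell to bulk RNA, since the platforms differ in transcript capture and gene length bias. The second model could faithfully learn distorted scores from the first. However, validation is against sort identities, which are independent of those scores, so a distortion large enough to swap lineages would appear in the balanced error. Pseudobulking also brings the atlas closer to the bridge in depth and noise.

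The step from bridge to query is less directly tested. A model trained on deep bulk profiles could fail on sparse single cells or very small inputs, where zeros dominate the log counts. Here, both sides use Omni-ATAC on 50,000 sorted cells at around 50 million fragments, so held-out bridge libraries are realistic stand-ins for queries. Batch effects remain possible, but broad marrow lineages differ at thousands of regulatory elements, and modest technical shifts are unlikely to overturn those contrasts in libraries with good TSS enrichment. The same margin makes imperfect TMM scaling a minor concern.

A query could also receive a confident label because its true identity is missing from training, or because it contains several lineages. The bridge covers all expected lineages and the fractions are purified, which limits both risks. Intermediate progenitors may have chromatin primed ahead of transcription, but that matters more for fine developmental staging than for broad labels, and divided scores can remain unassigned. Finally, although peaks vastly outnumber samples, nesting the tuning and holding out whole donors should expose overfitting.

The annotation should go ahead as planned. The validation tests the whole chain against an independent identity, using material that closely resembles the queries. The risk of systematic mislabelling behind a good balanced error appears low, and confidence in that judgement is fairly high at the level of broad lineages.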